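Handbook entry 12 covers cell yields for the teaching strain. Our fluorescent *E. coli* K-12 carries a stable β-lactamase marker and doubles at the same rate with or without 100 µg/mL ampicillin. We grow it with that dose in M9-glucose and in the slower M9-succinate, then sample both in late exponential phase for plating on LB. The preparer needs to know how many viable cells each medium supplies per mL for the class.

1. Consider whether the drug is injuring the cells. When ampicillin kills a susceptible culture in minimal medium, rich agar can miss most survivors, especially from fast-growing cultures. Such work needs most probable number counts in the same medium without drug. Our strain is resistant and grows unhindered, so ordinary plating is appropriate.
2. Mix each sample and make tenfold dilutions in M9 salts. Change tips at every transfer, because carryover inflates the count.
3. Spread 0.1 mL of three successive dilutions on duplicate LB plates, so that at least one dilution should be countable.
4. Incubate overnight at 37 °C and use plates with 30 to 300 colonies. Sparser plates give noisy counts, and colonies merge on crowded ones.
5. Divide the mean count by the plated volume and the dilution to obtain colony-forming units per mL. At the 10⁻⁶ dilution, this means multiplying by 10⁷.
6. Compare the two media directly, using independent cultures to capture variation between batches. These are healthy, growing cells, so no liquid recovery step is needed.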